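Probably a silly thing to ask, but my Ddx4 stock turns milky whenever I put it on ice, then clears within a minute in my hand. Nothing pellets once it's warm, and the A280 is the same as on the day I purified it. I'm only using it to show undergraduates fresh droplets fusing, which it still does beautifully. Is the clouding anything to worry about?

No, that's just what healthy Ddx4 does. Its disordered region phase separates more readily in the cold, so on ice your stock fills with tiny droplets that scatter light, and your hand warms it enough to dissolve them. Quick clearing, no pellet and an unchanged A280 all say that you aren't losing protein to aggregation, and the fusion shows that it still does the job you need.

A couple of habits will keep the demonstration consistent:

- Warm the tube until it clears and mix gently before pipetting. Droplets settle in the cold, so a sample from a milky tube may contain more or less protein than you expect.
- Avoid spinning or filtering it while cloudy, since that can remove the dense phase and much of your protein with it.

It's worth showing the students the clouding, too. Pass round a small aliquot straight from the ice bucket and let them clear it in their hands before they look down the microscope. They'll be seeing the same phase transition at two different scales.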